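A control compound should reveal what one part of a drug contributes. But when a drug recruits two enzymes to destroy a protein, a version recruiting only one can match it, probably by reaching higher levels inside cells.

Galactose is similarly used to imitate glucose starvation. Yet activated dendritic cells, part of the immune system, compensate by respiring, so their growth signalling misleadingly stays on. Each intervention is masked by a route left working.

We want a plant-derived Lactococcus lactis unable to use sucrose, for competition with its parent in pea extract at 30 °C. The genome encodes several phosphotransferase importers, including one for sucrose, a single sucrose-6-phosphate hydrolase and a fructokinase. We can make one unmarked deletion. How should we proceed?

One deletion must silence a pathway, and will fail at any step with a stand-in. The other importers could act like the second enzyme or respiration, feeding a transporter mutant and making sucrose seem unimportant.

That needs testing here, but E. coli lacking the transporter genes sorAM can grow on sorbose, probably through such overlap, whereas losing the reductase SorE stops it.

1. Delete the hydrolase in frame, after checking for likely substitutes.
2. Test washed cells for 72 hours with sucrose as the only sugar, against parent and no-sugar controls.
3. Check sensitivity separately, with and without sucrose in broth containing a non-repressing sugar, since glucose can suppress sucrose uptake.
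4. If sucrose inhibits the mutant, lower it or report both effects together.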